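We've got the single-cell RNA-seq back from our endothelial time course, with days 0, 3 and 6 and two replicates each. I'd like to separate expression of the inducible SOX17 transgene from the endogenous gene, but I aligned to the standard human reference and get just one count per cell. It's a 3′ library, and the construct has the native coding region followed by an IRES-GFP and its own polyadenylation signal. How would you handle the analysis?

I'd add the transgene to the reference and realign all six samples. Your design suits this well, because 3′ reads mostly fall within a few hundred bases of the polyadenylation site. Transgene reads should land in GFP and the downstream vector sequence, while endogenous reads land in the native SOX17 3′ UTR. Your current count is therefore probably mostly endogenous, with the transgene reads left unmapped.

Add one contig running from the IRES through GFP to the polyadenylation site, including any intervening elements such as WPRE. Leave out the SOX17 coding region, since duplicating it creates multimapping reads that are usually discarded. Annotate the contig as a single-exon gene on the correct strand in the GTF, then run cellranger mkref and count, or the STARsolo equivalents. Check the plasmid map first for any native UTR, and for sequence shared with your rtTA or selection cassette, which could inflate the transgene count.

Next, inspect a day 3 BAM in IGV. You should see one peak near the end of the construct and another in the endogenous UTR. Reads in the SOX17 coding region are ambiguous and can arise from internal priming, so if there are many, count only UMIs in the native UTR as endogenous.

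Use day 0, assuming it is uninduced, to estimate leakiness, and check empty droplets for ambient GFP. Exclude the transgene from the variable genes used for clustering, then plot both counts by day and cell type. A zero in one cell may just be dropout, so compare pseudobulk values per replicate, keeping the statistics modest with only two. Endogenous SOX17 rising alongside CDH5 and PECAM1 would support activation of the cells' own programme, especially if it persists after induction stops.

If GFP counts are too sparse, amplify the transgene end from leftover barcoded cDNA. For a simpler population-level check, run RT-qPCR with one assay spanning the SOX17 to IRES junction and another in the native UTR.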